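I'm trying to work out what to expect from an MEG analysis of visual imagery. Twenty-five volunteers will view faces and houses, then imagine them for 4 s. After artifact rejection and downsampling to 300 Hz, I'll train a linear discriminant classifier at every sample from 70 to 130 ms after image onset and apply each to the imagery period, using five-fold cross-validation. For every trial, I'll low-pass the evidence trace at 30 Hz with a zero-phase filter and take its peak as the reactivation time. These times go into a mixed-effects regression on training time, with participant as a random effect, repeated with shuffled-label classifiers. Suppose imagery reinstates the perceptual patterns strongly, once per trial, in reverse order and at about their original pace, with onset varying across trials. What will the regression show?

Your training window spans 60 ms, so reversal at the original pace puts the peak for the 130 ms classifier about 60 ms before the peak for the 70 ms classifier. A 30 Hz low-pass smooths over roughly 15 to 30 ms, which might seem enough to disturb that order. However, a zero-phase filter adds no systematic delay, and you find each peak in a separate trace, so you do not need to resolve two neighbouring peaks within one signal. Smoothing, together with the similarity of neighbouring perceptual patterns, can pull the estimates toward one another. That could flatten the slope somewhat, but it has no plausible way to reverse a strong, single sequence.

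Variable onset moves all the peaks in a trial together, so it cancels from the slope when every trial contributes every training time. With only participant as a random effect, that variation remains in the residuals and makes the reported uncertainty less appropriate. Adding a trial intercept and checking the participants' individual slopes would deal with this.

Taking the maximum over four seconds could also select noise, particularly for the weaker classifiers near 70 ms. Those peaks would average toward the middle of the window and could bias the slope. This would be serious with faint reactivation, but under your assumption of strong reinstatement, the real event should usually win.

You should see a negative slope, with later-trained classifiers peaking earlier in imagery. The ideal value is about −1 ms of reactivation time per millisecond of training time, and pattern overlap may make it somewhat shallower. The intercept will reflect the average onset, while the shuffled-label classifiers should give slopes near zero or much weaker. The sign will be a more dependable measure of order than the magnitude is of replay speed.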